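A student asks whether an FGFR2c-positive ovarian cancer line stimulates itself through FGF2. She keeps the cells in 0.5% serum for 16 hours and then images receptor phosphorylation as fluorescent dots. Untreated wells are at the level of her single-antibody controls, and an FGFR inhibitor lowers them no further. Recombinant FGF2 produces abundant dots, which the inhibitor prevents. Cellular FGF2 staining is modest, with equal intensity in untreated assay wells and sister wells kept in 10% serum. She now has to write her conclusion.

**1. What is the usual reading, and what is its flaw?**

A blank baseline beside a working positive control is usually read as no autocrine activation. That can be wrong when cells need serum to make their FGF2. Starvation then removes their ligand while leaving the receptor able to answer an added dose. Such cells must be tested in 10% serum, with starved wells alongside.

**2. Does that flaw affect her experiment?**

It does not, because FGF2 staining is the same in both media. Starvation has not depleted the ligand, so low serum is simply the cleaner condition. Evidence for ligand loss is limited, and findings vary among laboratories, with some FGF loops continuing without serum. Make the same staining comparison before interpreting a line of your own.

**3. What should she write?**

She should give the ordinary conclusion. The cells have a responsive receptor but show no detectable autocrine activation under the conditions tested. Inhibition leaves the baseline unchanged, and recombinant FGF2 shows that the assay works. She has no need to redesign it.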